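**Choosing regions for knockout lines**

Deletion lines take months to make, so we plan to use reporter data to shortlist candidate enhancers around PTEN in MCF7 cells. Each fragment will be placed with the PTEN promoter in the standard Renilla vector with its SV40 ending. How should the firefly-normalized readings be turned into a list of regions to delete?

1. **Give every fragment two endings.** Make promoter-only and promoter-plus-fragment plasmids with SV40, then replace that site completely with about 100 bp around PTEN's proximal poly(A) site. In this system, an enhancer can increase proximal-site output while SV40 output holds steady or declines, so the standard shortlist could omit a working element.
2. **Match copy numbers.** Fragments change plasmid size, so use the molar equivalent of 400 ng of a 5,000 bp plasmid per well of a 24-well plate, plus 100 ng firefly. Read at 24 hours.
3. **Keep both fold changes.** Divide proximal by SV40 to identify masked activity. Responsive combinations give roughly two to five. Improved processing is the probable cause, but this number cannot demonstrate it.
4. **Plan isoform assays for the lines.** Measure isoforms and total mRNA at rest and after 24 hours at pH 6.5. Losing one copy of the PTEN enhancer blocks the acid-induced short-isoform switch while barely affecting resting cells.
5. **Shortlist reproducible gains with either ending.** Record the other fragments as "reporter-negative", and reserve "inactive" for those also tested at the locus.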